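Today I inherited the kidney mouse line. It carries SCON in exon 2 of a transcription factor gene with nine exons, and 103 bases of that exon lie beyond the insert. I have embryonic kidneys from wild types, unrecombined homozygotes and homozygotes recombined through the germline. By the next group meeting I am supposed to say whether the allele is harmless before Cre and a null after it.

Most people would start with a stock qPCR across exons 8–9, and I nearly did. But the cassette has a strong donor that survives Cre and could splice directly to exon 3. That would remove my 103 bases, which I'll call B, from some messages before recombination and possibly all afterwards. Exons 8–9 would count them anyway. What I need most is the B–exon 3 junction.

First I'll check the design. Since 103 does not divide by three, skipping shifts the frame, and I'll translate the skipped message to confirm an early stop. Had it stayed in frame, I would want another site, because functional protein might survive. Splice scores can miss this event, so they won't reassure me.

Next comes RT-PCR on all three genotypes, from exon 1 to exons 3, 4 and 5, since a single pair might overlook something. Relative to wild type, skipping subtracts 103 bases, whereas retention adds 189 before Cre or 55 after. Finding the remnant won't exclude skipping, and a primer in B would be blind to it.

I'll sequence even the weak bands, because the main one only shows that some message is right. Extras shared with wild type are probably native isoforms.

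For scarce retained transcripts I'll use a cassette primer, a synthetic positive template and controls lacking reverse transcriptase. A product connecting only the cassette and B could just be excised RNA.

Then I'll run both qPCRs, converting each to percent of wild type with 100 × 2^(−ΔΔCt). If B reads lower before Cre, the allele may be partly impaired, and phenotyping needs wild-type as well as Cre-negative embryos. After Cre, lingering exon 8–9 signal still fits a null provided B is gone and the frame shifted. I'll try to confirm by western blot.

Other labs' experience is mixed and the rate across genes is unknown, so I'll claim nothing until I have tested these kidneys.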